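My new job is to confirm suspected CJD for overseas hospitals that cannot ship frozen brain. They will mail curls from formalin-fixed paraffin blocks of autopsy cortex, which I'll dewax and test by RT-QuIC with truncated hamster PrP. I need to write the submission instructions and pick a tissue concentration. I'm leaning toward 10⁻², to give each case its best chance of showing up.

Cases should amplify there, but some negatives also react at 10⁻² to 10⁻³ in an assay of this very kind. I can't simply trust those curves.

Nobody has established why, so I need carry-over excluded first. Hospitals must deface each block with a new blade, collect curls with another, and recut whenever I query a result. Then I'll titrate positives and dozens of matched negatives, trying 10⁻⁴ first despite its missing some weak cases. I'll send the cutting instructions now and report at the dilution that best distinguishes my controls.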